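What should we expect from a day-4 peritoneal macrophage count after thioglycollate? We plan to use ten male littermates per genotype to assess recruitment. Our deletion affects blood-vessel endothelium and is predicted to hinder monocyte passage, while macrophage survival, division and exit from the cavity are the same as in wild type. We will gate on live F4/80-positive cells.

You are estimating inflow from how much has collected, which can fail when outflow differs too. With mutations that impair the macrophage's own motility, late counts can look normal, plausibly because slow departure offsets slow arrival.

That offset needs the genotypes to lose cells at different rates, and yours lose them alike. Only entry can differ, and a defect confined to entry is one that simple counts can detect.

If the deletion appreciably reduces recruitment, expect fewer macrophages in the mutants. Go ahead with 1 mL of 4% thioglycollate, lavage on day 4, and compare absolute counts, excluding eosinophils as usual.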